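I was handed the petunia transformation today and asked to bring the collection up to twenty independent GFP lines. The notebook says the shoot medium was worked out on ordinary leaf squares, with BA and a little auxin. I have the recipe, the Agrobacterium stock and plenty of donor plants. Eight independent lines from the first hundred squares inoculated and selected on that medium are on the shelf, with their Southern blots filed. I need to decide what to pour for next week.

Can I trust a recipe developed on uninfected leaves? If selection had left only fluorescent callus, I would compare different auxins in fine dose steps on inoculated squares, keeping each mixture until shoots formed. But those eight confirmed lines show that transformed cells make plants on this medium, so I will pour it again. I need twelve more, which at 8% takes 150 squares on average. I will inoculate 250 over two batches for safety, include an uninoculated selection control, and confirm the new lines as before.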